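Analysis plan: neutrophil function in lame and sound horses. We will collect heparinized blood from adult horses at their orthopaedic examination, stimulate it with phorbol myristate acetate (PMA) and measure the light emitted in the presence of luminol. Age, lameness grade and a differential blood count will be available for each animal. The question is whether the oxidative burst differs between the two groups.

Light from horse whole blood peaks about 50–60 minutes after stimulation with 0.9 µM PMA at 37.5 °C, far later than the 10–15 minutes reported for several other mammals. A 30-minute recording would end during the rise and make slow responders look weak.

We will therefore read stimulated tubes and buffer controls every 5 minutes for at least 90 minutes, starting within 30 minutes of collection. Because evidence for this timing is limited, we will first confirm in a few horses that the curves turn downward. If any maximum lies among the final readings, we will lengthen the recording. Changing the PMA concentration or temperature will require a new pilot.

Each reading will be divided by the neutrophil count from the same draw. The primary analysis will compare whole curves in a mixed model with group, categorical time and their interaction, a random intercept per horse and autoregressive errors. Age will be retained if it lowers AIC. Peak height and area under the curve, which largely duplicate each other, will be secondary outcomes.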